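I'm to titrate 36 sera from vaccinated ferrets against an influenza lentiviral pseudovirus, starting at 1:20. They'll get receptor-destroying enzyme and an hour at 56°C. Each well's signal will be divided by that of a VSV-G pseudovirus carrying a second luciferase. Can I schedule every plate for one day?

My divisor will be sitting in the very material I'm testing. Whenever a treatment lowers the reference, the quotient climbs. Bacterial promoter measurements suffer this when an activated regulator represses the supposedly constant comparison promoter, making the test promoter look stronger.

Here, losing half the VSV-G signal would turn 20% infectivity into 40%, and I'd underrate the vaccine. Ferret sera can indeed neutralize VSV-G nonspecifically, despite enzyme and heat. The mechanism is unknown and the evidence thin, but I can't assume a flat curve.

So I'll book a pilot first, adding RdPro, an envelope reportedly spared by ferret sera. I'll run several immune and pre-immune sera through every dilution and compare each control with its own no-serum wells. The big day waits until one stays near 100% without a trend.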